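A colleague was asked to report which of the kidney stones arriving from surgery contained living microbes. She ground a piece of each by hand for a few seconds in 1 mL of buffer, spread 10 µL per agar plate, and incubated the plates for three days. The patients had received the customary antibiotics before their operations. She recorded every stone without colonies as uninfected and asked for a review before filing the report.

Brief hand grinding is customary, but it probably leaves survivors trapped in coarse grit. Each plate receives only 1% of the suspension, so a sparsely colonized stone can easily look negative. Perhaps a quarter of positives are lost, although the evidence is limited. She should beat spare fragments with metal beads in reinforced tubes, using 1 mL of sterile buffer and one 15-second run at about 8,000 rpm. This appears to release more cells than it kills. Plating these beside freshly ground portions and a blank will show what she is missing.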